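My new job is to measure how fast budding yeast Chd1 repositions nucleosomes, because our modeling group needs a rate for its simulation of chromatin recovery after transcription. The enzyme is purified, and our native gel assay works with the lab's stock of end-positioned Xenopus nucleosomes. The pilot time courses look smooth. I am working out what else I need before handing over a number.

A sliding rate arises from an enzyme working on particular histones, so our smooth curves describe a pairing that yeast cells never contain. Frog histones slow yeast INO80 by tens of times while leaving flank sensing intact. Whether Chd1 suffers similarly needs measuring. I'll make a small batch with all four yeast histones on identical DNA, then run both substrates under the same saturating, single-turnover conditions, cooled enough to catch the rise. The modelers will get the fitted rate for yeast nucleosomes, along with its temperature.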